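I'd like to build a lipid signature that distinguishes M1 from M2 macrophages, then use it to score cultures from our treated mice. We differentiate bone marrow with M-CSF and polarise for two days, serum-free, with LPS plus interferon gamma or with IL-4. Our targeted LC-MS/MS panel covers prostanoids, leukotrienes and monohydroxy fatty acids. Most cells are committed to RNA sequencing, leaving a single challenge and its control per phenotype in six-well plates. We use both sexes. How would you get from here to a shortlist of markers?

The challenge you choose will largely decide which markers are available. A standard 15-minute treatment with 2.5 µM A23187 can draw little from polarised marrow macrophages, leaving you to select among nondetects. Sterile-filtered Staphylococcus aureus-conditioned medium is a better bet for strong COX and 5-, 12- and 15-LOX output.

Move the cells into 1.5 mL PBS containing 1 mM calcium chloride, add 15 µL conditioned medium (1%), and leave them for 3 hours at 37 °C. Controls receive the same volume of uninoculated broth. Reserve enough of that batch for the treated mice, since a change in potency could shift their scores. Collect into 3 mL ice-cold methanol with deuterated standards for extraction.

Not every laboratory sees the same benefit, so use your first cultures to check viability, a cell-free blank and induction over broth for each product class. Then shortlist reliably quantified, protein-normalised products that differ consistently between phenotypes within mice. Stratify by sex, because female cells may make several times more. Don't require 12/15-LOX products as M2 markers, as Alox12 and Alox15 transcripts can remain undetectable after IL-4.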